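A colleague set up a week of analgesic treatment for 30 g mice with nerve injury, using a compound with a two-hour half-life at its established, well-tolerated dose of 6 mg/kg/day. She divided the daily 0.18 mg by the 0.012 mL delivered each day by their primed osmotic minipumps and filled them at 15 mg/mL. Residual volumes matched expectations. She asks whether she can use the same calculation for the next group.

The pumps deliver at the same rate day and night. A two-hour half-life would matter in drinking water, because mice drink little in daylight and levels then fall despite a correct daily total, as happens with meloxicam. Here delivery is independent of drinking, so concentrations should plateau within about ten hours and stay roughly steady. Dividing daily dose by daily volume is appropriate, and 0.18 ÷ 0.012 does give 15 mg/mL. She should proceed the same way, including her routine check of residual volumes.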